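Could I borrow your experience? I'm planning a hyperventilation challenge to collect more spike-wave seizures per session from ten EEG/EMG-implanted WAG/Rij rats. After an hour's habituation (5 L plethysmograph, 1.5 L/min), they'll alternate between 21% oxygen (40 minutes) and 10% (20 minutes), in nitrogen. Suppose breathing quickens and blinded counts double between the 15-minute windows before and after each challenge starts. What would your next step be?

Breathing 10% oxygen stimulates the carotid bodies, increases ventilation and lowers arterial carbon dioxide. The resulting alkalosis is a well-established trigger of absence seizures, so a doubling in WAG/Rij rats fits the intended mechanism.

Oxygen shortage or carotid body activation could conceivably provoke discharges independently of overbreathing. To change the interpretation, that route would have to supply much of the increase. However, 10% oxygen causes substantial hypocapnia while being milder than the hypoxia usually needed to cause convulsions in adult rats, and chemoreceptor stimulation promotes arousal, which tends to interrupt spike-wave discharges. A dominant direct effect is therefore unlikely, and typical discharges would still serve the aim of collecting more seizures.

Gas exchange also takes time. A 5 L chamber at 1.5 L/min has a time constant of about 3.3 minutes, so oxygen reaches roughly 12.5% at five minutes and 10.5% at ten. The first few minutes of the counting window receive a weaker stimulus, which would modestly understate the effect. The 25 minutes of recovery before the next baseline window are ample for the chamber to return to normal oxygen.

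The doubling can reasonably be taken as a working challenge, most likely acting through hypocapnia, and the protocol can be used for collection. The natural next experiment is to interleave the same challenge with 10% oxygen plus about 5% carbon dioxide in the same rats. Breathing should remain fast while seizure counts fall back towards baseline, which would tie the increase to carbon dioxide loss. Blood gases in a subset would confirm that the supplement prevents alkalosis without causing marked hypercapnia, which can itself suppress discharges.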